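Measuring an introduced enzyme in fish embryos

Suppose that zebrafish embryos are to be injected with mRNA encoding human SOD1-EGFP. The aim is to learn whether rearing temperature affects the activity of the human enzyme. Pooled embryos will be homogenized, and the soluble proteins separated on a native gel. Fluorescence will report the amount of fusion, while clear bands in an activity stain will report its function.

An embryo extract also contains fish SOD1, which produces clearing without fluorescence. Wherever it overlaps the fusion, the human enzyme receives undeserved credit. Such interference is established for SOD1-EGFP in mouse NSC-34 lysates on 7.5% Tris-glycine native gels. For zebrafish, it is a possibility to test before measuring.

At each temperature, rear control embryos that receive no mRNA but are otherwise handled identically. Run equal protein loads of control and expressing extracts in adjacent lanes. Image fluorescence with enough exposure to reveal weak fusion monomers, stain the same gel for activity, and superimpose the pictures.

The control lane determines the next step. A lane with no fish band calls for troubleshooting of loading and staining. Clearing that extends into any fusion position to be measured calls for altered gel conditions or tdTomato, the tag that serves in practice for NSC-34 samples, followed by another test. When the fish band is present and the fusion positions show only background, retain EGFP and divide each fusion band's clearing by its fluorescence.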